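A cell biologist would naturally assume that stem cells alive a day after thawing have survived freezing. Yet cells frozen in hydrogels can pass that test and later stop growing or die, probably from slowly emerging cooling injury.

Likewise, hormone-deficient fly larvae fed cholesterol may moult once, probably using residual enzyme activity, and then stall. In each case, clearing an easy hurdle is mistaken for finishing the course.

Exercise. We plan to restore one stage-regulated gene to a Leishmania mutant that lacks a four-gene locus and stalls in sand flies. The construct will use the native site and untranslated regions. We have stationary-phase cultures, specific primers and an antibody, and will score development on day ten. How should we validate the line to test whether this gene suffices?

Solution. The easy hurdles here are protein in culture and transcript in flies. Like early viability or one moult, they leave later requirements untested. An add-back can clear both without detectable protein in the insect, making the gene look insufficient when it was never tested. The mechanism and frequency are unknown. Simply waiting longer won't do here, because we must change what we measure and where.

Use immunofluorescence on gut-derived wild type, deletion, single-gene and intact whole-locus lines. Sample when wild type expresses the protein, including before the lines diverge if possible. Assign stages by morphology, set background from the deletion, and require staining comparable to the rescuing whole-locus line. Absent protein could be either cause or consequence of the stall, so in that event report sufficiency as unresolved.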